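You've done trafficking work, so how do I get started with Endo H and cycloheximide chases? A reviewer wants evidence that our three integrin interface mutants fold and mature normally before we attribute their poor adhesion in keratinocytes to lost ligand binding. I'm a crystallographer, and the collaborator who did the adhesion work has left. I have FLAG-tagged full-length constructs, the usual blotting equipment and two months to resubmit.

Start with steady-state Endo H digests and surface flow cytometry, which address the concern most directly, then add the chase.

1. Express wild type, the mutants and empty vector, ideally in the original keratinocytes. Keep expression modest, because subunit exceeding its endogenous partner stays in the ER.
2. Lyse at 48 hours. Denature about 20 µg per reaction and incubate with no enzyme, Endo H or PNGase F for an hour at 37 °C. PNGase F needs NP-40 to counter the SDS.
3. Blot for FLAG from a 6 to 7% gel and compare Endo H-resistant fractions, which represent Golgi passage. Mature integrins retain some sensitive glycans, so a partial shift is normal.
4. Stain live cells for FLAG if it is extracellular. Otherwise, use surface biotinylation and blot for FLAG. Confirm pairing by co-immunoprecipitating the partner subunit.
5. Chase with 50 to 100 µg/mL cycloheximide for 0, 2, 4, 8 and 12 hours, loading equal cell equivalents and blotting c-Myc to confirm the block. Follow precursor maturation, since mature integrin may outlast the cells' tolerance.

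Allow two weeks for piloting and three for triplicates. If keratinocytes transfect poorly, try nucleofection or lentivirus. HEK293T with both subunits is fine for piloting, but production lines may fold marginal mutants better, so a normal result there needs confirming in keratinocytes, where adhesion failed. Normal maturation, pairing and surface levels in those cells would support your interpretation. If one mutant falls short, compare its adhesion with wild type at matched surface expression.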